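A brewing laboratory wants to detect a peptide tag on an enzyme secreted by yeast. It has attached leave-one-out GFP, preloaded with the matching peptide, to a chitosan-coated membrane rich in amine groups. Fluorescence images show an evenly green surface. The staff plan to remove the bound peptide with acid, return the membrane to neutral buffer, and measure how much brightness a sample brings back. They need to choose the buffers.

Recovered fluorescence counts only pockets that are both empty and accessible. Acid empties them, but neutralization restores negative charges around each opening, which can apparently stick to a positive support. Ordinary buffer may therefore leave sensors blocked. Since dissolved ions screen attraction, include 1.0–1.25 M NaCl during both stripping and refolding. On positively charged Ultrabithorax fibers, 0.5 M is insufficient and 1.5 M leaves high background. Your membrane may differ, so test 0.5–1.5 M in 0.25 M steps and choose the highest fluorescence ratio with versus without fresh peptide.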